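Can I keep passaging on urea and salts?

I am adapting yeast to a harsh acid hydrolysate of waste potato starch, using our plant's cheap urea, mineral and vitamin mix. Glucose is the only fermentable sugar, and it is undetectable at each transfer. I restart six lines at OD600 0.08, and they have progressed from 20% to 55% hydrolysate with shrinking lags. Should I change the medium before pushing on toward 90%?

Best answer: Your feed has a single fermentable sugar, and the cells finish it in every passage. Keep your medium.

Cheap supplements become a concern when the sugar you care about comes late in the batch. In wood liquors, engineered yeast works through hexoses and acetate before xylose. If poor nutrition halts growth partway, transfers probably favour survival and quick starts while xylose use goes unselected. That is when you would put most lines on yeast extract and test them in the cheap recipe afterwards. Your cultures have no later sugar to miss, and each cycle already covers the whole job that the plant needs done.

Carry on restarting at 0.08, since a heavy inoculum can ride out inhibitors without adapting. Transfer as growth flattens, and increase the hydrolysate whenever lag and final density have stopped improving. At your target strength, streak out every line and compare single colonies with the parent in plant medium. Choose those that clear the glucose, give good biomass and start promptly.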